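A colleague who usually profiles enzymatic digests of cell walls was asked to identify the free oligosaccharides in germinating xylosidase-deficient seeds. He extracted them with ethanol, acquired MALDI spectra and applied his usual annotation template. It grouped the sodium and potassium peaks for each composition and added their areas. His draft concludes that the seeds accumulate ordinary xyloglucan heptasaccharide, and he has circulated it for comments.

The conclusion depends on a potassium label that was never tested. That label is reasonable for fresh wall digests, but free oligosaccharides in these seeds can be substantially oxidized. An oxidized sodium adduct sits just 0.021 Da from the unmodified potassium adduct, too close for his instrument to resolve. His sum may therefore credit the ordinary sugar with signal from a different compound.

He should rerun the extract by LC with high-resolution negative electrospray, which yields metal-free ions. The heptasaccharide will appear at 1061.341, and any oxidized counterpart will retain its 15.995 Da offset at 1077.336. He should then fragment the heavier ion. A product at 941 means that the normal 120 Da cross-ring loss has become 136 Da, placing the oxygen on the reducing-end residue. Each form then needs its own integration, with an unmodified standard processed alongside the seeds to check for handling artifacts.

Respotting with excess sodium is a useful extra check, but partial shrinkage of the upper peak would not rule out oxidation. If he adds no data, the draft must describe that peak as either species or a mixture.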